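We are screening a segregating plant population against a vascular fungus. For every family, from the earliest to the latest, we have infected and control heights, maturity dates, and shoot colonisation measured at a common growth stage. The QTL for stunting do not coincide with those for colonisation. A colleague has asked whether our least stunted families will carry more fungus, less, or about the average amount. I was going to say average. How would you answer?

Work out the link through development time before answering, because traits with separate QTL can both depend on it. Correlate control days to maturity with relative height (infected divided by control), then with colonisation, and multiply the two coefficients.

If slow families keep less height and also carry less fungus, the product is positive. Two values around −0.55 give about +0.3, meaning that your best-looking families would tend to carry somewhat more fungus. The signs can differ between systems, so check your product against the observed correlation, and select for each trait separately.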